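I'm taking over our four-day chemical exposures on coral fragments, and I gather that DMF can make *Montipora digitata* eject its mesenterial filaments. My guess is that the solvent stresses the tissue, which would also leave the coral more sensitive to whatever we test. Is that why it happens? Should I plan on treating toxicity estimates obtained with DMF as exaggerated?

I'm running ahead of the evidence twice. Stress is possible, but so is an innocuous feeding or defensive reflex. And DMF has not been shown to change another chemical's toxicity here, so I have no basis for correcting estimates in either direction.

What I can plan around is the response itself. In a minimum of one clone, more DMF means more ejection, with onset probably below the conventional 100 µL/L. Deaths, tissue loss, bleaching and Fv/Fm reveal nothing in 96 h at fifteen times as much, so they can't clear my solvent control.

Where practical, I'll dissolve chemicals straight into seawater and measure the exposure. Otherwise, I'll use one low DMF level throughout, with both solvent and seawater controls, since occasional ejection occurs anyway. At 96 h, six fragments per group go under the stereomicroscope for a present-or-absent score, and the usual endpoints remain my measure of toxicity.

I'll apply no correction factor, make solvent-free dosing our default, and add an ejection column to the sheet for every DMF run.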